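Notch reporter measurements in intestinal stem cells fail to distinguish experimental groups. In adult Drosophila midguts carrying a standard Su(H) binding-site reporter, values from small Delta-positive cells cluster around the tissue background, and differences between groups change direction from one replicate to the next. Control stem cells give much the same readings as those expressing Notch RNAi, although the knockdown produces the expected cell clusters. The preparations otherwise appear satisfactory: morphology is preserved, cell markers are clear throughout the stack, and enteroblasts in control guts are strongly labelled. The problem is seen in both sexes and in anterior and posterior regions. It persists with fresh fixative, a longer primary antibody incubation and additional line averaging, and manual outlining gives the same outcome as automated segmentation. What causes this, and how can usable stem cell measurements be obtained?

The likeliest cause is that stem cell Notch activity, though real, is below this reporter's detection limit. Delta-positive stem cells mainly send the signal, and neighbouring enteroblasts receive it. RNAi cannot measurably lower a reading that starts at background, so group differences are noise. The bright enteroblasts and RNAi clusters indicate that both reporter and knockdown work.

1. Switch to E(spl)mβ-lacZ, which gives weak, Notch-dependent signal in stem cells and much stronger signal in enteroblasts. Identify stem cells by Delta, since both types express β-gal. Measure background-subtracted intensity without a positivity threshold, shrinking masks to limit enteroblast spillover, and check that stem cells without bright neighbours also carry signal.
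2. Alternatively, try single-molecule FISH for endogenous targets such as E(spl)mβ and E(spl)m3. Count transcripts in Delta-positive cells, using a membrane marker to exclude adjacent enteroblasts.
3. If an overall comparison of Notch signalling would do, keep your reporter and measure enteroblast intensity and the fraction of esg-positive cells that are reporter-positive. That fraction should fall sharply with Notch RNAi.

Tyramide amplification may help faint mβ staining, but is less quantitative and also amplifies Notch-independent activity.

Pilot any new readout with controls, Notch RNAi and a brief induction of activated Notch, keeping it short because stem cells will differentiate. Include reporter-free or no-probe samples to define background, and treat each gut as one replicate. RNAi should bring stem cell mβ-lacZ close to background, though intensity may not scale linearly with activity. If activated Notch raises the signal but controls still match RNAi, report basal activity as below that assay's detection limit and use cell fate to assess reductions.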